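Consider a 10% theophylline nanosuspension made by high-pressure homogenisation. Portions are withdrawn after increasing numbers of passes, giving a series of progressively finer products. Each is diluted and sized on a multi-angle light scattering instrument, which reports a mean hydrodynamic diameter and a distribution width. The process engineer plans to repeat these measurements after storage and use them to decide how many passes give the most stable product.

Begin with the particles. A sphere of radius r, interfacial energy γ and molar volume V has an excess chemical potential of 2γV/r. Equating this to RT ln(S/S₀), where R is the gas constant, T absolute temperature and S₀ bulk solubility, gives

S/S₀ = exp(2γV/rRT).

Fine particles thus sustain a concentration at which large crystals grow. Extra passes can increase this driving force, while appreciable solubility and warmth speed the transfer.

Now follow the sample. If needles occur at number concentration n and the instrument probes a volume v, random sampling misses them with probability exp(−nv). Dilution and settling reduce n, and v is tiny, so this probability can approach one at every angle. Mean size and width can then stay steady. Zeta potential, redispersibility and assay do not measure crystal growth, so they cannot fill the gap.

It follows that the concentrate must be inspected directly before any ranking.

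1. View each fresh, redispersed portion undiluted by optical microscopy at 200× and 500×. Photograph a fixed number of fields, prevent drying, and score needles longer than 2 µm.
2. Count positive portions as initial failures and exclude them from the storage analysis.
3. Store the others sealed at room temperature and 40 °C for ten days, then rescore. Size them in parallel, using drug-saturated diluent filtered at 0.1 µm.
4. Reject all portions with needles. Without microscopy, state that crystal growth was not assessed.
5. Choose among the remainder, confirming in separate runs and the final vehicle. If none remains, try fewer passes and more steric polymer.

Because the outcome is binary, enough independent passing and failing batches allow a fit of ln[p/(1−p)] = a + bd for each condition, with needle probability p and initial diameter d. Setting p = 0.5 gives d = −a/b, which should be reported with its uncertainty. Negative b makes finer products riskier.

This argument supplies no universal safe size, and practical evidence is limited. The engineer must locate the transition locally and establish shelf life separately.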